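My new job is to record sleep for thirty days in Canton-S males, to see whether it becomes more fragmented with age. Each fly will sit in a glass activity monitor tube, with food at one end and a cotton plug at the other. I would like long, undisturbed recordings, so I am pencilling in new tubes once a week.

These males will spend a week alone with very little food. In film-sealed 96-well plates, Canton-S males survive four weeks less well with weekly changes than with changes every 2–3 days, and extra space doesn't help. Tubes might differ, but early losses would leave me measuring sleep only in survivors.

I'll compare both intervals for four weeks, with two monitors each and deaths counted on the same days. Weekly changes are acceptable only if survival is similarly high. Meanwhile, I'll replace tubes every 2–3 days and flag transfer times in the recordings.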